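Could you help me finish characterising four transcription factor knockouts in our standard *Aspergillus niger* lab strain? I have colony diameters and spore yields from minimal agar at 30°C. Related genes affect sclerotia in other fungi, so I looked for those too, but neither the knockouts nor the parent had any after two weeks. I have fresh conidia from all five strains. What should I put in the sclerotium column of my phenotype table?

Leave it open until you have run a dedicated assay. Your parent makes essentially no sclerotia on ordinary agar, so a knockout that cannot make them looks normal. The detergent Triton X-100 can bring them out abundantly, but it fails in minimal and complete media, so you must change the base as well.

1. Make malt extract agar with 30 g malt extract, 5 g mycological peptone and 15 g agar per litre, including 10 mL Triton X-100 per litre (1% v/v).
2. Pour a matching set without detergent to catch knockouts that form sclerotia unprompted.
3. Spread 25–100 conidia per 9 cm plate. Counting is easiest at the low end, using 100 µL at 250 conidia/mL.
4. Incubate at 30°C under consistent lighting. Darkness is reasonable, though not proven necessary.
5. Examine colony margins under a stereomicroscope on day 6, and again on day 14 to separate delay from absence.
6. For each plate, divide the sclerotia on well-separated colonies by the number of those colonies. Note colony density and the fraction bearing sclerotia.
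7. Record colony size on Triton, since detergent sensitivity can imitate a developmental defect. Keep your diameter and spore yield measurements on separate detergent-free plates.
8. Do about three independent runs, each with the parent on the same medium batch, and compare within runs.

Trust a zero only if the parent responded and the knockout grew adequately. If the parent stays bare, try 0, 0.05, 0.1, 0.5 and 1% Triton and a second permissive base, such as potato dextrose agar. The evidence for this method is qualitative, so use your own parent to estimate counts and variability.

Label the column "Triton-induced sclerotium formation". The mechanism is unknown, and finding sclerotia does not demonstrate fertility.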